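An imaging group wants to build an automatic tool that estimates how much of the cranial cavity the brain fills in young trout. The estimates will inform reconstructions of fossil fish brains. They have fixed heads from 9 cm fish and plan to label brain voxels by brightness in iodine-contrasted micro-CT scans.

The desired fraction is brain volume divided by cavity volume. Its numerator counts voxels above a threshold, so anything that darkens brain locally can lower the answer.

Brightness, in turn, is calculated from X-ray transmission. Rays crossing heavily iodinated lenses lose their softer photons, making tissue along those paths appear less absorbing. Whole-head staining can thus push genuine brain below threshold. Applying HU = 1000 × (g − g_water)/(g_water − g_air) to grey values g preserves their order and cannot recover those voxels.

Hence both lenses must go before immersion. With the specimen moist, incise a short stretch of the cornea's border, detach the suspensory ligament and accommodatory muscle, and raise each lens clear. Preserve the eye cups to avoid displacing the brain.

The denominator needs an intact braincase, and diffusion over several days permits one. Try four daily 50 mL baths of aqueous 1% iodine plus 2% potassium iodide (w/v), stirred at room temperature.

The lens effect rests on early observations, so examine labels near the orbits. Measure shrinkage too, since it also lowers the fraction.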